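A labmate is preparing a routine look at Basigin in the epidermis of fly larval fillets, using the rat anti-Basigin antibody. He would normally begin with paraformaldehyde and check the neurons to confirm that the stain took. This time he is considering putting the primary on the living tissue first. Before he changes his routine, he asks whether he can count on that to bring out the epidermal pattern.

Yes. This is the antibody and tissue in which live application is known to give signal, both at epidermal cell borders and along dendrite stretches overlapping Coracle. His normal routine can leave the epidermis dark while the neurons still stain, so his usual check would never expose the miss.

He needs a 15-minute, room-temperature incubation of unfixed fillets in a 1:100 dilution, with detergent left out to preserve the membranes. After three PBS rinses spaced 3 minutes apart, he should fix without delay in 4% paraformaldehyde, for which 18 minutes is standard. Permeabilization, counterstains and secondaries come afterward.

Seeing the pattern does not prove that all of it is Basigin. The evidence is qualitative, and although independent GFP traps give a similar picture, specificity has yet to be established. If his claim depends on that, he should see whether epidermal knockdown weakens the signal. He also won't see intracellular pools. For a view of the epidermal surface pattern, he should go ahead and stain live.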